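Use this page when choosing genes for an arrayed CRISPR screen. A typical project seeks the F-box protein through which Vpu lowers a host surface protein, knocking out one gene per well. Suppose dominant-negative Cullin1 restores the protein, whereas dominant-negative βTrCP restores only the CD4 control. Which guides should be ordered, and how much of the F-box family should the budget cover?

The usual choice is every F-box gene except the two βTrCP paralogs, which risks a library that omits the answer. Dominant-negative βTrCP can spare CD4 and still miss a βTrCP-dependent Vpu effect. Its side effects might skew the assay, or its inhibition might be too weak for some readouts.

1. Hold the order, because rescue by the Cullin1 construct alone is just how a missed βTrCP requirement looks.
2. Corroborate cullin involvement with 1 μM MLN4924 for 24 hours, with and without Vpu. Include vehicle and CD4 to show that the drug works.
3. Delete βTrCP1 and βTrCP2 in the same cells, since single-gene wells can hide overlapping functions. Sequence each allele, as surviving βTrCP2 could leave some activity.
4. Re-express the paralogs one at a time to confirm specificity. Always include βTrCP2, Vpu's main partner for degrading CD4 and tetherin.
5. Set the budget from these lines. Buy the wider library if downregulation survives a verified knockout. If it largely vanishes and returns with add-back, spend the money on studying βTrCP.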